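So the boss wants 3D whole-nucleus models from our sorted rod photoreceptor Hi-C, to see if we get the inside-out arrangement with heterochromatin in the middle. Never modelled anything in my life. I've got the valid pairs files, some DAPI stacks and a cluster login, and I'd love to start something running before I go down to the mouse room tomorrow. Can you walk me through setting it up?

I'd use IGM, the Alber lab's package for modelling populations of diploid nuclei. Tonight, aim to get the matrix building and IGM's demo running, since cluster setup is the fiddly part.

Check your genome build and pairs columns, then submit a job running cooler cload pairs at 100 kb, followed by cooler zoomify with balancing, requesting 200 kb and 1 Mb. Eight cores and 32 GB overnight should do. Call compartments with cooltools eigs-cis, oriented by GC content.

Tomorrow, measure about 30 nuclei in your DAPI stacks, expecting a radius near 2.5 µm. Follow IGM's preprocessing to convert the 1 Mb matrix into contact probabilities in its hcs format. Pilot 200 structures with your measured radius, the correct sex chromosomes and roughly 40% volume occupancy. Step the pilot's probability cutoff down to about 0.01, checking that interchromosomal contacts get included. Leave lamina and radial restraints off, or you'll build in the answer.

Then scale to 1,000 structures at 200 kb and step the interchromosomal cutoff separately down to about 0.002, because these rare contacts together set radial positions. That value may need adjusting for rods, so compare radial profiles across the last stages and repeat runs, and against your DAPI.

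Plot radial position against compartment score: inversion puts B inside and A outside. The central chromocentre itself will be missing because satellite repeats don't map. Check the mice's ages too, as inversion takes about six weeks or more.

Warn your boss that rod Hi-C compartments look surprisingly conventional, so models may miss a real inversion. Run a conventional cell type as a control. If rods won't invert, try a polychrom simulation with heterochromatin attraction and no lamina tethering.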